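The S9.6 dot blot is meant to measure DNA:RNA hybrids. I've been reading that its antibody also recognizes double-stranded RNA, which can rise and fall just as hybrids are expected to. A convincing pattern can thus be partly contaminant until enzymes sort it out.

Rehydration scores have a similar weakness. Subtracting urine from intake is supposed to give water kept, but the remainder includes water lost in stool, especially after rich milk drinks. Both numbers lump things together and then bear a single name.

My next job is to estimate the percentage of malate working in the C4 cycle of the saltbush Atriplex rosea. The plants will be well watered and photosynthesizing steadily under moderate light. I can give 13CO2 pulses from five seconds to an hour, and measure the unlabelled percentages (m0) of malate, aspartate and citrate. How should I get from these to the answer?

Simply counting whatever eventually labels would be lumping too, and every side process would push my answer upwards. Cycle malate is my hybrid, or my retained water. The stowaway, probably present in grasses, is non-photosynthetic malate that labels over minutes. With results mixed between labs, I can only suspect it in saltbush. I have no selective enzyme or separate container for it, so timing must do the sorting.

I'll regard even a tidy plateau as an upper bound. Aspartate comes from the same oxaloacetate and can be my timekeeper, once I've confirmed that its m0 heads towards zero in one phase. I'll quench replicates at 0, 5, 10, 15 and 20 s, regress malate m0 on aspartate m0 sample by sample, and, if the relation is linear, report 100 minus the intercept. Samples at 30 and 60 minutes will let me check how far the plateau differs.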